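"This transporter cannot carry ATP" is the easy verdict when ABCD2 shows no activity in yeast grown on oleate. After growth on ethanol, however, activity appears. An oleate derivative probably competes for the transporter. In general, something included to improve a system can occupy what another component needs.

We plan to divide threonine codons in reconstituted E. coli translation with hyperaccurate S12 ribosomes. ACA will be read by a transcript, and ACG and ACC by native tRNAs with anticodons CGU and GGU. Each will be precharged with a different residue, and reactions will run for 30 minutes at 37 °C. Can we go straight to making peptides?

Components kept for their efficiency will share a site with a weaker one, and may squeeze it out.

| Role | Yeast | Translation |
|---|---|---|
| Shared site | Transporter | Ribosome at ACA |
| Intended user | ATP | Transcript |
| Suspected rival | Oleate derivative | Native CGU tRNA |
| Cost | False negative | Wrong residue |

The plan needs a check first. Among leucine tRNAs, natives invade transcripts' codons, probably helped by modifications, and hyperaccurate ribosomes stop third-position G:A pairs while passing C:A. For threonine, this is only a suspicion.

Oleate can be omitted, but ACG needs a reader, so even the contest by transcribing all three tRNAs. Charge them with distinct threonine isotopologues and test each codon at 5 µM per tRNA, without free threonine or its synthetase. Assign codons to their dominant readers, then recheck with the intended residues.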